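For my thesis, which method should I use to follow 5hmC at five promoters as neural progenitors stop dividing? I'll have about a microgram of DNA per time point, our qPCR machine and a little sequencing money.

I'd use glucosylation followed by MspI digestion and qPCR. T4 beta-glucosyltransferase adds glucose to 5hmC, which stops MspI cutting at CCGG, so the surviving template measures hydroxymethylation at that site. It is cheap, comes as a kit and distinguishes 5hmC from 5mC, which ordinary bisulfite sequencing cannot.

First check that each promoter has a useful CCGG, and design 80 to 150 bp amplicons spanning one site each. Include CpG island edges, since the centres usually have little 5hmC. Split about 600 ng into glucosylated and mock-treated halves, then divide each among MspI, HpaII and uncut tubes. Digest for at least four hours and run triplicate qPCRs with about 5 ng each. The fraction surviving MspI after glucosylation, minus that in the mock, is your 5hmC. HpaII gives total modification, so you can estimate 5mC by difference.

Use at least three independent differentiations, and pilot the first and last time points before committing the rest. Aim for mock survival below 1 to 2%, because incomplete digestion sets your detection limit. If it is higher, clean up the DNA and digest longer with more enzyme. Expect to resolve twofold changes much more easily than subtle ones.

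If your promoters lack suitable sites, or you need every CpG, spend the sequencing money on ACE-seq amplicons. This reads 5hmC directly from nanograms of DNA, and about a thousand reads per amplicon fits easily into a shared run. Include spike-ins to check conversion and protection. Oxidative bisulfite amplicons are useful if 5mC matters equally, but the subtraction is noisy when 5hmC is low. hMeDIP-qPCR is adequate if relative enrichment across each region is all you need.

Measure cell cycle exit with EdU or Ki67 in parallel, and include a couple of comparison loci. Replication dilutes 5hmC, so it can rise broadly when division stops, and your examiners will want to know whether your promoters do more than follow that trend.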